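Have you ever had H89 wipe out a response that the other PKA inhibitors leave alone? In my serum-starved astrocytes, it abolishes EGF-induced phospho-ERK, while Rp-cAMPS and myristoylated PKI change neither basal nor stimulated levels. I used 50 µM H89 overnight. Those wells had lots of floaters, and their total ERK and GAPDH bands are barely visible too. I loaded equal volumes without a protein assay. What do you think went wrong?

The H89 most likely killed or detached your cells. Floaters plus barely visible total ERK and GAPDH mean those lanes contained very little protein, so the missing phospho-ERK can't be read as pathway inhibition. Overnight exposure to 50 µM is harsh, especially without serum. H89 also inhibits several other kinases, including ROCK, MSK1 and S6K1, so disagreement with more selective inhibitors is well recognized.

Repeat with 10 µM H89 for 30 minutes, followed by your usual EGF dose for 5 to 10 minutes. Include matched vehicle and H89 alone, and look at the cells before lysis. Run a BCA assay, load equal protein (10 to 20 µg is plenty), and normalize phospho-ERK to total ERK. If cells still lift, drop to 3 to 5 µM and shorten the starvation. A BCA on the leftover lysates would confirm the protein loss today, although reloading lysate from dying cells won't rescue the experiment.

Your Rp-cAMPS and PKI results are probably the real answer, since EGF normally activates ERK through Ras, Raf and MEK without needing PKA. To make that convincing, show that both block forskolin-induced VASP or PKA substrate phosphorylation in your astrocytes. If they do, and brief H89 still suppresses ERK in healthy cells, treat that as an off-target effect and leave H89 out of the argument.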